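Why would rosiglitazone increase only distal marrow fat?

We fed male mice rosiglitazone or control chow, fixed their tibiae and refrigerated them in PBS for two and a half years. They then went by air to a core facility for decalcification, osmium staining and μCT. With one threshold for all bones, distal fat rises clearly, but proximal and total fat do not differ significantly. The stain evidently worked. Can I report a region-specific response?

Not yet. Long-stored, flown tibiae may rupture proximally and spill marrow, hiding a real increase while distal fat stays unchanged. Blind to treatment, inspect every bone's cross-sections for a split cortex with missing or escaping marrow. Compare ruptured and intact bones region by region within each treatment, then base proximal and total results on intact bones only. Dividing by marrow volume fixes nothing, because the emptied cavity still counts. If a group has no intact bones, report those values as lower bounds. The link to handling rests on limited evidence, so let your images decide.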